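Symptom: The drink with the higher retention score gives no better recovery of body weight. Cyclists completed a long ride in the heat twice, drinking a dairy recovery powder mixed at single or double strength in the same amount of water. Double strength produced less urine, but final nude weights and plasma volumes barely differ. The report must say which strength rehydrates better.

Retention is normally scored as (intake − urine)/intake, which misses water leaving through the bowel. Following strenuous riding, even milk-tolerant people may malabsorb a strong dairy drink and lose the apparent gain in stool.

This is not inevitable, so test it. Rerun both strengths, weighing riders before and after each defecation with the bladder already empty. Multiply the difference by 0.75 to 0.90 and deduct it from water intake alongside urine, sweat and respiratory losses. Name a winner only if it leads throughout that range. Meanwhile, label existing scores as upper bounds.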